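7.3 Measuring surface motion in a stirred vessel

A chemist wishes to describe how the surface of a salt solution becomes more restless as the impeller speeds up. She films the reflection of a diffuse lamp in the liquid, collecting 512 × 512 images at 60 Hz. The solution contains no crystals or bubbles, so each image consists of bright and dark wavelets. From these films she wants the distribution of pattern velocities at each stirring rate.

The Kanade-Lucas-Tomasi tracker finds where the patch around a point has moved in the next image. Intuition suggests that a deforming surface calls for a tiny patch. Wavelets, however, are nearly interchangeable, and even a standard 31-pixel patch with three pyramid levels can leap to the wrong one. Such leaps broaden the velocity distribution and fatten its tails.

The proper starting point is therefore a patch of about 129 × 129 pixels with one pyramid level. A group of wavelets is more distinctive than any one of them, and dropping the coarse levels discourages faraway matches. Allow about 8 pixels of forward-backward error, the distance by which a point misses its origin when tracked there and back. Demanding 0.25 pixels can remove most trajectories.

These values are rules of thumb, so watch the tracks superimposed on the film before trusting them. Add a level only when genuine motion leaves the tracker behind. The price of a large patch is that finer motion is averaged out and overlapping patches cannot count as independent measurements.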